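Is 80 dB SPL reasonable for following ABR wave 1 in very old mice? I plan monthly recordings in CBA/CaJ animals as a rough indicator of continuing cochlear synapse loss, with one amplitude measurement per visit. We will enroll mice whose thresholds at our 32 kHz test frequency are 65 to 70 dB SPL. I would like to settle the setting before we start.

Wave 1 appears when a tone drives enough auditory nerve fibers together to rise above the recording noise. For predicting counts across young and aged CBA/CaJ mice, 60 dB SPL outperforms 80 dB. Your animals' thresholds will all exceed 60, though, so that level would give you essentially noise.

The usual amplitude serves for roughly tracking broad loss. Average 512 artifact-free responses to 5 ms pips, measure wave 1 consistently, and log threshold at each visit. Go ahead at 80 dB SPL.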